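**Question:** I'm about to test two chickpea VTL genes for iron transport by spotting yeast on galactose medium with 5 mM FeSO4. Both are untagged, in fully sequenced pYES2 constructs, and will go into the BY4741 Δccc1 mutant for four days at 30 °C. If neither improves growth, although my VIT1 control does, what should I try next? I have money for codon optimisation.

**Best answer:** Most people would suspect a cloning error, but your sequencing rules that out.

I would look at what stays constant however you rebuild the plasmids, which is the recipient strain. Whether a foreign protein helps enough to produce a colony depends on the rest of the cell's genome, and partial rescue can vanish between lineages. With BY4741 as your only recipient, you could spend that money repairing two constructs that already work.

Legume VTLs can fail completely in BY4741 Δccc1 while partly restoring growth in DY150 Δccc1, a W303 derivative. This is unexplained and rests on little evidence, but it is cheap to act on.

Ask for that mutant and its parent now, and use them first if they arrive in time. Otherwise, move the same plasmids into DY150 before any other troubleshooting, remaking all the controls there. Only if the genes fail again should you lower the iron and check protein accumulation and localisation.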